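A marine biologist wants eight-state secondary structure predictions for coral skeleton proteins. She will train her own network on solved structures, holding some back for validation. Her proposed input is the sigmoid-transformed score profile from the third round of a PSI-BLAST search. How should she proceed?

**Which alternative input should she prepare?**

She should concatenate the untransformed log-odds profiles from rounds 1 and 2, giving each residue 40 values.

**Why bother?**

SecNet, another eight-state predictor, gains almost two percentage points from this stack over round 3, and roughly half a point from omitting the sigmoid. Her proposal would forfeit any similar gains.

**How does she choose?**

Because laboratories disagree on the benefit, she should train both versions with several seeds and compare them on identical validation proteins. She adopts the clear winner, or the cheaper input if they tie.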